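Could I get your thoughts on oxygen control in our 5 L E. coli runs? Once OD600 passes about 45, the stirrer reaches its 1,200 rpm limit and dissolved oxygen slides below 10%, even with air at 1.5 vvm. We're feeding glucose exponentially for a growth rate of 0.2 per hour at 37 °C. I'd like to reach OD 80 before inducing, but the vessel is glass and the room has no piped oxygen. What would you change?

I'd slow the feed, because you've reached the vessel's oxygen transfer limit. Demand roughly follows glucose feed rate, so you can still reach OD 80 on air by growing more slowly.

1. Feed exponentially until DO falls to 25 to 30% at full stirring, probably around OD 35 to 40, then hold that feed rate. Expect roughly six to eight more hours, with growth slowing to about 0.1 per hour or a little less. Trim the feed if DO drops below 20%.
2. Lower the temperature to 30 °C at the switch. This reduces maintenance demand, although it won't replace capping the feed.
3. Try 2 vvm if foaming and the exhaust filter allow, and use antifoam sparingly because it reduces transfer. Check that the upper impeller is submerged, and don't pressurize the glass.
4. Cut the feed by about a quarter at induction, since producing cells often tolerate less glucose.

To confirm glucose limitation, pause the feed briefly. DO should jump within a minute or so. If it doesn't, glucose or acetate has probably accumulated, so wait for the rise and restart lower.

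If you need the faster growth, blend in oxygen to 30 to 40% from a secured cylinder with an oxygen-rated regulator, or from a portable concentrator. Get local safety approval, and check that cooling can keep up.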